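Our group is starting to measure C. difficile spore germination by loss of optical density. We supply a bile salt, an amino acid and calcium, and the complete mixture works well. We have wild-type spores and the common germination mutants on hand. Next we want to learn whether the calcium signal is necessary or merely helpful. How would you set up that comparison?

Treat omitting calcium and depleting calcium as separate experiments. Germination appears to need low-micromolar calcium, probably as a cofactor, well below co-germinant levels. A rigorously depleted control can therefore fail even when the signal is optional.

For omission, put dipicolinate-free spores, which avoid calcium release onto neighbors, in untreated buffer with 0.2% taurocholate and 50 mM glycine. Compare no added calcium with millimolar CaCl2. Germination in both means the signal is dispensable. The unsupplemented drop may be just 10–15% in an hour, so judge it against a nongerminating mutant and confirm it by microscopy.

For depletion, titrate EGTA over 0–50 µM, concentrating on 2–10 µM. At the lowest largely blocking dose, test no addition, EGTA, equimolar CaCl2, and both. A trace requirement is supported if calcium at least partly reverses the block without stimulating by itself.

Neither experiment demonstrates calcium independence. The cofactor explanation also remains unproven, because EGTA binds other metals and no target has been found. Titrate afresh for each strain and buffer.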